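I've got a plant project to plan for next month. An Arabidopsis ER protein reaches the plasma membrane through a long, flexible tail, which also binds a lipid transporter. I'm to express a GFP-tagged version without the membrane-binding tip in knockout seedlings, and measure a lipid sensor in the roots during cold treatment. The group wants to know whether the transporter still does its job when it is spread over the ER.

The routine approach would be to cut off the tip, select fluorescent seedlings and compare sensor readings, but that assumes the rest of the protein settles neatly into the ER. Tethers deprived of one anchor can end up misplaced and apparently aggregated. If mine did, I could mistake a lack of working protein for an effect of moving the transporter.

Evidence for this comes from yeast and varies between laboratories, so I need to look in my own roots. I'll image several independent lines beside full-length controls, with an ER marker. I'll include a version with a substitute plasma membrane lipid anchor, to see whether reattachment corrects any odd pattern.

An even network with a clear nuclear outline would let me move on to checking protein size and transporter recruitment. Clumped, dim or misplaced fluorescence would send me back to cloning. My first attempts would be a new tag, a new cut site, or the binding segment on another ER protein, each imaged in turn since none is validated.

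I'll book the cold treatment for lines in which intact protein holds the transporter throughout the ER.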